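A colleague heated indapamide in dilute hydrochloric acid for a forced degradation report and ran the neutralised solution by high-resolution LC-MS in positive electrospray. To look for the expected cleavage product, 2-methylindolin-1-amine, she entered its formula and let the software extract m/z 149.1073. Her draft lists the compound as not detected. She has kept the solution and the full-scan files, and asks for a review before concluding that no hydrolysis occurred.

An extracted chromatogram shows only ions that reach the detector within the chosen mass window. This aminoindoline readily gives up two hydrogens, perhaps in the source or perhaps in solution, so most of its signal can land 2.01565 Da below where she looked.

My main request is that she reprocess the files at 147.0917 ± 0.003, keeping 149.1073 as a separate supporting trace. She should then inject a fresh standard at low collision energy. That checks which ion dominates on her instrument, which matters because the supporting evidence is narrow. It also supplies the retention time she needs for identification, since protonated 2-methylindol-1-amine, an oxidation product, has exactly the formula of the lighter ion.

If the amine is still missing, it may have reacted further. She should search 145.0760 for products lacking four hydrogens, and rerun the solution in negative mode for the other half of the drug, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. Her conclusion about hydrolysis should rest on comparing these products with the indapamide lost.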